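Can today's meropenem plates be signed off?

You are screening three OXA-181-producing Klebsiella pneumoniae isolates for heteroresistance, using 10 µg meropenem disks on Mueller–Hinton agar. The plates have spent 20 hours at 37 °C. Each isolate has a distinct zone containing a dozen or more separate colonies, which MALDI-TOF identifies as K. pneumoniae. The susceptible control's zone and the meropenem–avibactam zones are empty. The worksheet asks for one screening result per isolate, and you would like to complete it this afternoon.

Yes, score all three as positive now. An overnight reading misleads when an empty zone is taken as negative, because survivors of OXA-48-like producers can take up to about 40 hours to become visible. Such a zone is undetermined and goes back into the incubator with its controls.

Here, every test isolate already has discrete colonies of the correct species inside its meropenem zone. That meets the definition of a positive screen, and further colonies tomorrow would not change the call. The empty control zone argues against faulty disks, while the empty combination zones suggest that the growth depends on an avibactam-sensitive enzyme.

Measure the diameters, count the colonies and photograph the plates as usual. Enter "screen-positive at 20 hours" for each isolate, and list OXA-181 status separately.

If you need a firm conclusion of heteroresistance, compare the minimum inhibitory concentrations of the inner colonies with those of their parents and perform population analysis profiling. Start promptly, since resistance can fade during growth without the drug.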